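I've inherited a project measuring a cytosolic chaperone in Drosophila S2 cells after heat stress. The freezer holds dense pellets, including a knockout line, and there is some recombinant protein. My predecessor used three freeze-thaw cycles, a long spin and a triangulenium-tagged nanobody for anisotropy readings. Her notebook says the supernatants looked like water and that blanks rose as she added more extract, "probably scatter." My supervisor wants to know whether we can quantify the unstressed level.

I need to put a nuclease into the preparation before judging sensitivity. Looking like water says nothing about dissolved DNA and RNA. They survive spinning, and this dye emits for long enough to register modest slowing of a free nanobody. Subtracting her blanks wouldn't give me back the lost range.

I'll resuspend at 50 million cells per mL in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free inhibitors. After freeze-thawing, I'll add Benzonase for 90 minutes at 37 °C, then clear at 20,000 × g for 20 minutes at 4 °C.

I can't assume a mammalian recipe transfers to fly cells. I'll compare an irrelevant, identically labeled nanobody in buffer, digested extract and an enzyme-free incubation, pushing digestion until the background bottoms out. Any decrease gets recorded as nuclease-sensitive, since I won't have proved viscosity. A blot will show whether the chaperone stays intact and soluble.

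Scatter and nonspecific binding come next if anything remains. Finally, I'll spike standards into digested knockout extract and see whether unstressed samples comfortably exceed 3.3 blank standard deviations divided by the slope.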